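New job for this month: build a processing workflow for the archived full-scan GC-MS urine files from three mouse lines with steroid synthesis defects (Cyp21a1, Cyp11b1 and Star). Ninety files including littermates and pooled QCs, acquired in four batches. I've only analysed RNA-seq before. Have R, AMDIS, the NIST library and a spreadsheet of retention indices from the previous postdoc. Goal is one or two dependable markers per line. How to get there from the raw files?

I'd use AMDIS to build a target library, then integrate those targets in all ninety files in R. That gives you something like a count matrix, except that intensities drift and an undetected peak isn't a zero.

First tabulate genotype, sex, age, batch, injection order and derivatisation method. Check that mutants and littermates share batches, since no correction can rescue complete confounding. Convert copies to netCDF or mzML and overlay the QC chromatograms to spot failed runs.

Calibrate retention indices per batch using alkanes, or known peaks from the spreadsheet if none were run. Deconvolute the QCs and several mutants per line, because pooling dilutes line-specific peaks. Start with a match factor of 80 and a window of 10 to 15 index units. Keep reproducible unknowns, as NIST covers mouse steroids poorly and isomers look alike.

Choose one quantifier and two qualifier ions per compound, integrate with xcms, and inspect the peaks. If the library misses obvious differences, use untargeted xcms or eRah instead. Divide by internal standard and creatinine, then take logs. Without creatinine, favour metabolite ratios. Avoid RNA-seq-style total or quantile normalisation, which would erase the global fall expected in Star mutants. Keep compounds with QC variation below about 25%, checking mutant-only peaks separately.

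Use limma to compare each line with its littermates within each sex, including batch, with false discovery rate control. Expect raised progesterone metabolites in Cyp21a1 and raised deoxycorticosterone metabolites in Cyp11b1. For Star, try summed corticosterone metabolites per creatinine or timed collection, since ratios may cancel the signal. Before using corticosterone metabolites as markers or denominators, check that they are measurable in each sex, as tetrahydrocorticosterone can be undetectable even in wildtype males. Human markers such as pregnanetriol and tetrahydro-11-deoxycortisol won't transfer, because adult mouse adrenals lack CYP17.

Mice also hydroxylate steroids extensively, so your first Cyp21a1 candidate in both sexes is tetrahydroprogesterone with three extra hydroxyls (tentatively at 6, 11 and 16). For methyloxime-trimethylsilyl derivatives, search the calculated ions at m/z 683, 652 and 562, and confirm that the peak is raised in your mutants. Check the whole spectrum and retention index, since isomers such as tetrahydrocortisol share these ions.

Choose markers with large effects that also distinguish the other two lines. Select on three batches and test on the fourth, rotating through all four. Finally, confirm identities with authentic standards where available, and test the winners in fresh animals.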